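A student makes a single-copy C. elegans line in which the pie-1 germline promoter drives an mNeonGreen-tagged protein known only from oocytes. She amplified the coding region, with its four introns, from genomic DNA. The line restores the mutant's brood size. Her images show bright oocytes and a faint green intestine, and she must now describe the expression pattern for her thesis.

**Which tissues should she have predicted?**

She should have predicted oocytes and possibly intestine. Native introns may contain sites for intestinal GATA factors, so the whole construct matters, whatever its promoter.

**Can she dismiss the gut glow as autofluorescence?**

She must test it first, by subtracting the mean gut intensity of identically imaged, age-matched untagged worms. A remainder that exceeds their variation, is specific to the tag's channel and recurs in independent insertions is probably real.

**Would that prove the introns responsible?**

No. She would need to compare a version with synthetic introns at the same locus.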